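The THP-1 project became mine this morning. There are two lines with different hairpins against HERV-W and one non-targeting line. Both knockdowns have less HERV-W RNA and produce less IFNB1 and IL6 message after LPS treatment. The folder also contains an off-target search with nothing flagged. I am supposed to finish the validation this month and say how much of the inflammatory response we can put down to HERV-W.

I should put five other retroviral families on the next plate, including distant ones that neither hairpin matches. Less HERV-W double-stranded RNA could mean less interferon and NF-κB activity, and therefore less transcription from other retroviral promoters. Both hairpins would do that, and the search would still look clean. Support for this idea is thin, so I need the measurement.

I have no expression survey, so I will begin with HERV9NC, HERV4 and HERVK3 and add two more that I can readily detect. I will align and cluster their copies, put primers where each cluster varies least, and exclude pairs that amplify HERV-W. Each line gets tested with and without LPS, with no-reverse-transcriptase controls.

My ΔCt is the family's Ct minus the reference Ct. Subtracting the matching non-targeting ΔCt gives ΔΔCt, and 2^(−ΔΔCt) is the fraction left. I will call a family spared only if its confidence interval excludes a loss that would matter. If others fall, I will attribute the weaker response to several reduced families, since HERV-W might start the change while supplying little of the active RNA.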